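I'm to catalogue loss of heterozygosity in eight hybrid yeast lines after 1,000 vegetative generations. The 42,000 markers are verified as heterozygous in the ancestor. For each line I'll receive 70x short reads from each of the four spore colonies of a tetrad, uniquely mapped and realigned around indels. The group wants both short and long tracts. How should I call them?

The first worry would be homozygosity that predates the experiment, but the ancestral verification disposes of that.

More interesting is that I'm seeking a few exceptions among very many observations, where small error rates add up. Wildlife surveys overstate occupancy this way, by occasionally judging old droppings fresh. The yeast equivalent is a false tract of fewer than ten SNPs, probably arising when a heterozygous diploid is read as homozygous.

That requires a diploid genotype call for the evolved line, and I won't be making any. Each library comes from a haploid, and the four together account for both parental copies. This is already the evidence I'd use to confirm a doubtful tract.

I'll genotype the spores normally and join consecutive markers segregating 4:0 for the same parent, treating 2:2 and occasional 3:1 sites as heterozygous. Short tracts go into the catalogue too, without a ten-SNP minimum.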